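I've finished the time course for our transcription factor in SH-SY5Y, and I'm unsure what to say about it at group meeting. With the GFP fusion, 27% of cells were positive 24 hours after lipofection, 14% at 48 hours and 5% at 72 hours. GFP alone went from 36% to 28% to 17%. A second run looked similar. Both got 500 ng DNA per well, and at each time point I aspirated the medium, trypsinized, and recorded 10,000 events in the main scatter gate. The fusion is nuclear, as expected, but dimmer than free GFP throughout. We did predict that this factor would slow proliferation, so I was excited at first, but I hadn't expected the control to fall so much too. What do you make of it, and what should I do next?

The control's fall is normal for transient transfection, as plasmid is diluted and silenced and untransfected cells outgrow the rest. Your fusion does fall faster, retaining about 19% of its 24 hour value against 47% for GFP. That's interesting, but it doesn't yet show slower proliferation. I'd consider these explanations, in order:

- The dimmer fusion may simply drop below your gate sooner. Free GFP is very stable, whereas transcription factors often turn over quickly.
- Expressing cells may be dying. Aspirating the medium and using the main scatter gate would hide those cells.
- They may be dividing less and being outgrown, as you predicted, although arrested cells also dilute their plasmid less.

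Before the meeting, overlay your histograms and try raising the control's gate until 27% are positive at 24 hours. If it then falls like the fusion, brightness could explain the difference. This is only a rough check, since it won't account for protein stability.

I'd say: "In two runs, fusion-positive cells declined faster than GFP controls. I'm now testing whether that reflects loss of signal, death or reduced proliferation."

Next, give a 10 µM EdU pulse for two hours at 24 and 48 hours, and compare positive and negative cells within each well, then constructs at matched brightness. Use a GFP-compatible kit or anti-GFP staining, because standard click chemistry quenches GFP. In parallel wells, pool floaters with attached cells, stain with annexin V and a viability dye, and take absolute counts. Aim for three independent runs with a few thousand positive events per sample, ideally adding nuclear GFP or a DNA-binding mutant as a control.

If the GFP controls are dying too, lipofection itself may be triggering apoptosis. You can check whether the caspase inhibitor Q-VD-OPh rescues them (100 µM from 20 minutes before transfection to 48 hours, against matched DMSO). Keep it out of your main comparison, since it could also hide death caused by your factor.

Less EdU without extra death would support your prediction. If the signal fades too quickly to measure, move to a doxycycline-inducible stable line.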